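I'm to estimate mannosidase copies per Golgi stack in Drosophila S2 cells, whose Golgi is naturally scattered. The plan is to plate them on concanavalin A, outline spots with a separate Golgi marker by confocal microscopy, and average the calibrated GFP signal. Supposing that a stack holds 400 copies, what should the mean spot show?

This equates one outline with one unit. Whenever a method can't see a join, it reports fewer, larger things. Short-read sequencing can do that to cloned DNA, collapsing two identical vector copies so that two unrelated inserts pass as one.

Here the hidden join would be between stacks, which can pair in insect cells. I suspect the mean will exceed 400, and I'd credit each stack with too much enzyme.

Even nocodazole can leave half the Golgi objects in endothelial cells as dimers, which here would give 600. Reports vary, so I'll check pairing and single-stack length by electron microscopy, since the endothelial 0.6 μm may not transfer. Then I'll round each spot's deconvolved length to whole stacks, at least one, and divide total copies by total stacks.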